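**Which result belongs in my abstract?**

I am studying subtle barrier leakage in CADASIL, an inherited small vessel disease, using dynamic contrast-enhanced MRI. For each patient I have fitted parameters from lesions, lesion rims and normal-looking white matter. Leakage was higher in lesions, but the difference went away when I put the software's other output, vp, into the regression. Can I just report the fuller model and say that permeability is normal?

The covariate you added is a volume, whereas leakage depends on an area. Your Patlak slope, PS, is roughly permeability times vessel surface, and vp is fractional plasma volume. For a cylinder, volume divided by wall area is half the radius. Lesions can have fewer, wider vessels, so at equal vp they may have less wall. Equal leakage through less wall would mean higher permeability, which is why you cannot call it normal.

Put both results in the abstract. Run `mmrm(PS ~ region + vp + us(region | id), data = d)` and the same model without vp, and give each contrast its confidence interval. Describe the unadjusted one as leakage per tissue volume, since it cannot isolate permeability either.

Also report the vp effect and vp in each region. Some labs find it raised in lesions or rims and others find it lowered, so see which applies to your patients. To get at permeability itself, divide PS by a separate surface estimate, for example from vessel architecture imaging.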